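A breeder who discards every citrus graft with a PCR-positive stem may throw away resistant plants. The greening bacterium's DNA can be there without transmissible infection, probably imported from the infected rootstock and detected whether or not the cells live.

Likewise, someone tracking transplanted cells by PET may overestimate their migration to bone, because radioactive metal freed from dead cells lodges there. In each case, a durable signal accumulates away from its origin and gets read as local.

Exercise

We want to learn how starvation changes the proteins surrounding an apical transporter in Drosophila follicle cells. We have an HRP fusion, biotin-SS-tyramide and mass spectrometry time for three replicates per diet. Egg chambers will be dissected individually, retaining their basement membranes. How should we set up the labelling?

Solution

Radicals can leave HRP as metal leaves cells, and here the basement membrane collects them, probably once nearer targets are saturated. Dietary changes in that matrix could then be mistaken for changes beside the transporter.

Avoid defaulting to 500 µM for one minute, which puts the strongest signal micrometres from the bait despite clean negative controls. Compare 500, 50, 40, 20 and 10 µM, each with 30 minutes of loading and one minute in 1 mM peroxide. Image bait and biotin together, and select a concentration at which they match on both diets, probably near 10 µM. Retitrate if the compartment or dissection method changes.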